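A blank dye test on pooled seawater extracts looks like proof that positively charged surfactants are absent. They may simply be hidden by negatively charged ones, which probably pair with them and prevent dye binding. Analysts therefore assay the extracts separately.

Likewise, the enzyme mix USER II, used to open hairpin adapters for sequencing, cuts poorly in a finished ligation but well after column cleanup, probably because an unknown inhibitor is removed. In both cases, neighbouring substances appear to hinder a reaction with the target.

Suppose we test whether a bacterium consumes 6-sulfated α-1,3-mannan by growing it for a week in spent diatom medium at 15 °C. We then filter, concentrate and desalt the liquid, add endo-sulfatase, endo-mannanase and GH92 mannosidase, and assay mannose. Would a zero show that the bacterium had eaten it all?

The concentrate is another unseparated mixture, with our enzymes in the position of the dye or USER II. Untouched mannan could pass for consumed mannan. Active enzymes can fail totally on unfractionated exudate, perhaps inhibited by other sulfated glycans, so the zero is inconclusive.

1. Purify inoculated and uninoculated medium by anion exchange, initially washing at 1.35 M NaCl and eluting at 2.5 M. Desalt.
2. Include an exo-acting sulfatase, since the other three enzymes leave mostly mannose-6-sulfate.
3. Confirm that spiked mannan responds equally in eluate and buffer.
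4. Infer loss only if the uninoculated medium is clearly positive.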